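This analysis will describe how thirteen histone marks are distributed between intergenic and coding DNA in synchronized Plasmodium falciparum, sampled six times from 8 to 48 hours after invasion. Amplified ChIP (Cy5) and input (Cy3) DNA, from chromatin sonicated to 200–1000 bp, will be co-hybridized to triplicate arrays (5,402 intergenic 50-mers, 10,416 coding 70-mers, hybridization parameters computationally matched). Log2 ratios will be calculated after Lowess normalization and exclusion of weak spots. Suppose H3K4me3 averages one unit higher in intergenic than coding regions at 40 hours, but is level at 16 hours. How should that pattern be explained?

If your conclusion proved wrong despite agreeing triplicates, I would look for a bias shared by every array. The obvious candidate is that intergenic probes are shorter and target extremely AT-rich DNA, so they may give weaker signals or a narrower range. However, ChIP and input compete on the same spot, which largely cancels probe efficiency, and you exclude weak spots. Residual compression would tend to shrink enrichment. To create your pattern, a bias would have to be about twofold at 40 hours yet absent at 16 hours on identical probes, which is unlikely.

Your replicates would also miss reproducible loss of AT-rich fragments during amplification. That too should affect both ChIP and input, at both stages, so it is a poor explanation for a change over time. Your other twelve marks offer a useful check for any shared shift.

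I would read this as real, stage-dependent redistribution of H3K4me3. It is fairly even between the two region classes in rings and about twofold enriched in intergenic relative to coding DNA in schizonts, consistent with marking of promoter-containing regions late in the cycle. Because the ratios are normalized and measured against input DNA, they describe relative occupancy, without establishing an absolute gain or methylation per nucleosome.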